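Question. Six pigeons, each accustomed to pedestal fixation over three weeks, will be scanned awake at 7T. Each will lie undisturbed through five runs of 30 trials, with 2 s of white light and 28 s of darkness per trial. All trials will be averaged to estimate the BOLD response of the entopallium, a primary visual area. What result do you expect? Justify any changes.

Model answer. The design needs an alert subject, yet nothing that happens matters to that subject. Animals in familiar, monotonous surroundings tend to fall asleep, and an average then blends two states. These pigeons are likely to shut their eyes and doze, so the peak will probably understate the waking response, by an unknown amount. Rejecting sleepy trials may leave too few.

Practical experience favours rewarding the birds even though there is no task. With ethical approval, withhold water overnight, offer about 0.2 ml for 1 s during each light, and restore free access afterward. With the skull rigidly fixed and the lower jaw free, drinking adds negligible motion. Handle reward activity by logging jaw movements and analysing the entopallium. Then expect a peak of roughly 1% near 5 s, and report it as a response to light plus water.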